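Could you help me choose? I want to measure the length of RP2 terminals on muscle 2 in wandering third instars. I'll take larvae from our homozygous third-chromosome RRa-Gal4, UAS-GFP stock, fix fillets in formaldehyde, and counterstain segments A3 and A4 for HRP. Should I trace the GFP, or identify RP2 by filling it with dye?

Trace the GFP. It's sensible to pause whenever a label is trusted to reach every cell type in its description, because any type that it skips drops out of the measurements. That can happen with this driver, probably through weak expression. In third instars, one copy of the chromosome can show only aCC, on muscle 1, whereas two add RP2, on muscles 2, 9 and 10. People who outcross it should assume aCC alone.

But that loss requires a single copy, and your larvae come straight from the homozygous stock. They already have the genotype recommended for RP2, so dye fills would be needless work. Experience with the line varies between labs, so note in your first images that the muscle 2 terminals are green. Then fix and stain as planned, and measure the GFP-positive branches within the HRP outline.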